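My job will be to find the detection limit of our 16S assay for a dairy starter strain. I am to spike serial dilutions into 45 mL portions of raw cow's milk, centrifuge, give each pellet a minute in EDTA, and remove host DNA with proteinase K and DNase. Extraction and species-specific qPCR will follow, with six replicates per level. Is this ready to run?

The replication seems fine, but I pause at the order. I would be concentrating the background along with the target, and only then trying to disperse it. Once material has been squeezed into a lump, having enough reagent doesn't guarantee that a quick soak will undo it.

My lump would be casein with the spiked cells inside. Residual casein probably impairs the proteinase K step, and for total 16S this route costs three- to fourfold in signal. I can't assume that exact figure for one strain, but I suspect I would report a needlessly poor detection limit. All six replicates would share the handicap, so their agreement wouldn't warn me.

I'll change the plan so that EDTA goes in before any centrifugation. After spiking, each portion gets 3 mL of 0.5 M EDTA at pH 8.0 and 2 mL TE. Then I'll spin at 13,000 × g for 20 minutes at 4 °C and look for a clot-free pellet. Before running the whole series, I'll try both orders at one spike level, where early addition should give the lower Ct.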